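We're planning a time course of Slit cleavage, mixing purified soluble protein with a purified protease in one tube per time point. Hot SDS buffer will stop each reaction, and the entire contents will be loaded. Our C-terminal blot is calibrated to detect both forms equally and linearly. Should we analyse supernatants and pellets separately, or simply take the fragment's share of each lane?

Signal saturation would ordinarily concern me, but your calibration deals with it. A fragment ratio can also deceive when one form is left in discarded material. In embryos, Slit's C-terminal piece may be held by matrix, though labs inexplicably differ, seeing it near 80 kDa without collagenase or near 40 kDa after it. With embryos, you would check both sizes, the N-terminal piece, the medium and the pellet before interpreting an absence.

Such loss needs somewhere for the fragment to be left. Your tubes contain no tissue matrix, and you discard nothing, so fractionating would add no protection. Load the whole reactions and plot fragment divided by fragment plus full-length Slit against time.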